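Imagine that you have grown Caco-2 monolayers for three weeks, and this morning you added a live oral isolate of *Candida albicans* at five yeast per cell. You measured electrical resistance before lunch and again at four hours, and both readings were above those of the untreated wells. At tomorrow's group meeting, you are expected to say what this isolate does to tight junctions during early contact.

If your slide says that the junctions tightened, you may have the direction backwards. Even "no damage" goes too far. Harmless and pathogenic yeasts both push Caco-2 resistance upward for around six hours, and junctions can be coming apart throughout much of that rise. Yeast piling onto the surface may explain it, but the mechanism is unsettled, and no established correction exists.

So repeat the experiment and ask what gets through. Put 1 mg/mL Lucifer Yellow in the upper chamber along with the yeast. Measure fluorescence below, exciting at 425 nm and detecting at 540 nm, at time zero and every hour for seven hours or longer. Divide the treated wells' gain by the untreated wells' gain and multiply by 100. Consistently more than 100 indicates a leak, and less supports tightening. An early lack of difference settles nothing, because dye collects slowly.

Confirm that the cells survived, and examine ZO-1 and occludin. When dye and proteins agree, believe them over the meter. Tomorrow, say that resistance rose, as it does nonspecifically with yeast, and that junction status remains unknown.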